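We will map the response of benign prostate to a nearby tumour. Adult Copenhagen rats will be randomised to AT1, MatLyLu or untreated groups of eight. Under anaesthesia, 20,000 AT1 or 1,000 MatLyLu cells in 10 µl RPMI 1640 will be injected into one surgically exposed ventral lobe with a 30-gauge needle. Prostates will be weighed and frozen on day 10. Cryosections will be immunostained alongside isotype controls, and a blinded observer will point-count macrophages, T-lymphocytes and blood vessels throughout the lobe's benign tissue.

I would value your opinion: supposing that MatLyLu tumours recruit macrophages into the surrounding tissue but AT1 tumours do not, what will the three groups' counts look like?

Macrophage counts should be clearly highest in the benign tissue of the MatLyLu group, while the AT1 group should lie at or only slightly above the untreated level. The supposition does not determine the T-lymphocyte or vessel counts, although recruited macrophages could encourage vessel growth.

The untreated rats have no operation, so I considered whether surgery and injection could raise macrophage counts enough to make AT1 look like a recruiter too. That would require inflammation that was both widespread and still present on day 10. A 30-gauge needle leaves a track about 0.3 mm wide in a lobe many millimetres across, and 10 µl of protein-free medium is a small, bland load that is quickly absorbed. The response to such an injury peaks in the first few days and should have largely subsided by collection. Some macrophages may linger along the track or capsule, but these areas contribute little to a point count taken throughout the benign tissue.

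Both tumour groups also undergo the same procedure, so it cannot explain an excess in MatLyLu over AT1. A medium-injected group would help if you wanted to interpret a small difference between AT1 and untreated rats, but its absence should not alter the predicted pattern. With randomisation and blinded counting, a clear rise in the MatLyLu group over both others can reasonably be read as recruitment by that tumour.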